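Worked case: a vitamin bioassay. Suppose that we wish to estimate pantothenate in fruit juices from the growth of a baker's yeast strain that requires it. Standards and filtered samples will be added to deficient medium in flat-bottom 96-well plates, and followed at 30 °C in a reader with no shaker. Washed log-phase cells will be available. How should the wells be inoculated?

The choice determines how closely cells are spaced on a surface that the instrument sees only in part. If immobile cells begin far apart, their offspring form clumps with clear lanes between them. The signal then varies with the layout of the clumps, even among wells holding equal biomass.

In a bioassay it is attractive to minimize vitamin carryover by adding only a thousand cells, whose number should vary by just 3%. Those yeast would grow as separate microcolonies, however, and replicate curves would disagree. Both standards and unknowns would be affected, so juices of equal potency could be assigned different values.

The inoculum must therefore be heavy enough to produce a confluent lawn, with washing relied on to limit carryover. Adjust the cells to OD600 0.02 in a standard spectrophotometer, add 100 µL to 100 µL of double-strength sample in medium, and mix gently three to six times. This gives 0.01 in 200 µL. Because vitamin-limited wells may cover the floor less readily, first test this density and its neighbours with low and high standards, in four wells each. Inspect them after a day, and use the smallest inoculum that yields both a uniform layer and concordant curves.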